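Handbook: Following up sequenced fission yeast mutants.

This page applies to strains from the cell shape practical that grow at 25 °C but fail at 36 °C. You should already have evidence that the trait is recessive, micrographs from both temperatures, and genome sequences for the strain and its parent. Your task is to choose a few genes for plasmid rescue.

1. Retain truncations alongside substitutions, because a wholly missing protein may matter only in the heat.
2. Never penalize a "viable deletion" annotation. Like mammalian dispensability at 37 °C, it describes only the temperature tested.
3. Shortlist genes whose functions fit the micrographs, because this works whether or not a protein is heat-labile.
4. Test both likely nulls and missense alleles of essential genes, since either can be responsible.
5. After rescue, try deleting the gene at 25 °C. A viable, heat-sensitive deletion that the plasmid corrects shows that warmth creates the need.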